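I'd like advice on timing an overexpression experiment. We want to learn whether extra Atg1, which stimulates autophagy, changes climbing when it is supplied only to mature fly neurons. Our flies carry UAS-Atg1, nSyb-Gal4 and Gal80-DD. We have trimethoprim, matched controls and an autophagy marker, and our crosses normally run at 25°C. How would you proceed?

The usual routine is to feed trimethoprim at 25°C until eclosion, but that leaves nSyb-Gal4 partly active, so Atg1 could disturb neurons while they develop. Instead, grow all genotypes on 1 mM trimethoprim at 18°C through pupation, then put the new adults on ordinary food at 25°C.

Before attributing anything to adult expression, confirm control-level climbing on day 1 and inspect your autophagy marker in larval and day-1 brains. Successful emergence and a silent reporter are insufficient. These checks matter especially because the supporting evidence is limited and concerns RNAi.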